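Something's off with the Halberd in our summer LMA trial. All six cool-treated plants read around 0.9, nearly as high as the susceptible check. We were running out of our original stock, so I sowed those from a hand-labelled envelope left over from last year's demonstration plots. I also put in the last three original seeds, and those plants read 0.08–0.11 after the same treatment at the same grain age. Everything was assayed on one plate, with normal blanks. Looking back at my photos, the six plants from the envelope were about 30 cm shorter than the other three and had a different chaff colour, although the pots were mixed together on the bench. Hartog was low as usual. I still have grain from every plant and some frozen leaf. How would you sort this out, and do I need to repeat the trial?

The envelope seed almost certainly isn't Halberd, and you probably don't need to repeat the trial. Halberd is tall, and plants 30 cm shorter with different chaff on the same bench look like an LMA-prone semidwarf under the wrong label. Your original Halberd and Hartog were low and the susceptible check was high, so the induction and assay worked.

To confirm it, send frozen leaf from all nine plants for a SNP variety fingerprint, ideally alongside authenticated Halberd and the other varieties from last year's demonstration. That may also tell you what you sowed. Rht-B1 and Rht-D1 markers are a cheaper first step if you run them locally: a dwarfing allele in the six that is absent from the three would settle the mismatch, though it wouldn't name the variety. Meanwhile, check the old plot plan for a short neighbour with matching chaff.

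Record the six as unverified and exclude them from the Halberd mean, citing seed source and appearance as the reasons and keeping their readings on file. Report Halberd from the three original plants. That is modest replication, but they agree closely and Hartog backs them up. If your pass/fail limit or normalisation used the Halberd mean, recalculate it, because the inflated value could have let susceptible lines pass.

I would only rerun if your protocol demands more valid Halberd replicates, or to retest other entries sown from those leftover envelopes whose identity you can't confirm. In the unlikely event that the six fingerprint as Halberd, inspect their retained grain for sprouting, reassay it and grow both stocks side by side.

Pull the envelope from use now, and save the unmilled grain from your three original plants, since it is all that remains of that stock. Multiply it with bagged heads, keeping each plant's progeny separate, and request genebank seed as a backup.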